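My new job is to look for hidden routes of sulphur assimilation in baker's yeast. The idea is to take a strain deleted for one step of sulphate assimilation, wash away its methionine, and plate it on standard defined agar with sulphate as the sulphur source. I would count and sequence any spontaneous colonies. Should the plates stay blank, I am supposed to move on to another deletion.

Blank plates would only speak for that recipe and that many cells. I'm thinking of glutamate synthase mutants of *Bacillus subtilis*, where normal minimal agar gives no suppressors from about 10⁷ cells, while roughly fivefold more ammonium brings them out. Whether sulphate does the same for yeast is unproven, and it can't help unless some remaining enzyme can do the chemistry. Still, it is the first thing to try. Before dropping this deletion, I'll select at five times our normal sulphate, with a wild-type streak to confirm that the agar permits growth.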